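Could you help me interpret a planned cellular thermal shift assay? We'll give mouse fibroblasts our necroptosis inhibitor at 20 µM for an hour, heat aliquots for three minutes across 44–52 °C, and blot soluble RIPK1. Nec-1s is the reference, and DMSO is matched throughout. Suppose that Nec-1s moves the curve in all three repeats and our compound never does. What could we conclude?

Solvent effects are the usual concern, but matching the DMSO takes care of those. More importantly, you'd be inferring absent binding from absent stabilization. Whenever detection takes something beyond the event itself, real events can go unrecorded. That happens with RIPK3, whose cellular curve stays put with its known binder GSK′872, for unknown reasons, so that binding has to be decided with recombinant protein.

The trap there is an assay that has shown no ability to report binding. Your target, however, is mouse RIPK1, which Nec-1s does stabilize, and your own control would confirm it. Read the result in the ordinary way: your compound probably doesn't engage RIPK1 in these cells at this dose. Report it alongside the Nec-1s curve.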